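When you use FKBP–FRB dimerization to move an actin-associated protein to the plasma membrane, rapamycin alone can leave it largely in place. In HeLa cells with the Lyn11-FRB anchor, rapamycin recruits free FKBP within minutes but barely moves the overexpressed formin fusion GFP-FKBP-DAAM1 in an hour. With the usual protocol, you could mistake failed recruitment for inactivity at the membrane. Waiting about a day may improve recruitment, but appears to be toxic.

The intact actin network limits DAAM1's movement. Depolymerizing it with latrunculin A lets DAAM1 spread further between the remaining actin foci and, with rapamycin present, reach the membrane. Direct binding to filaments is a possible explanation, although actin could instead obstruct the bulky fusion or mask its tag. Most DAAM1 is mobile by photobleaching even with actin intact, so judge recruitment directly.

For this DAAM1 setup, plan on using latrunculin from the start. For other proteins, anchors or cell types, the problem isn't established, so first co-express the anchor, your fusion and free FKBP in another color, and add 1 µM rapamycin alone. If enough of your fusion relocates for your readout, rapamycin alone is right, even for an actin-binding protein. If neither moves, troubleshoot the drug or anchor. If only free FKBP moves, try adding 500 nM latrunculin A to that dish. Adopt the combination if the fusion then relocates, and otherwise examine tag access and other tethers.

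To follow actin assembly after recruitment, include an actin reporter and wash the latrunculin out. Run the same pulse and washout without rapamycin to separate the effect of recruitment from ordinary recovery. In HeLa cells, these controls rebuild a cytoplasmic actin network, whereas cells with DAAM1 recruited gain actin at the membrane and lose it centrally.

To recruit DAAM1, add 1 µM rapamycin together with 500 nM latrunculin A. Expect clear membrane enrichment, though not necessarily an empty cytoplasm. One workable way to time the washout is to wait until actin has collapsed into small foci and DAAM1 has reached the membrane, typically 15–20 minutes. With rapamycin present, the foci last only about five minutes, so image frequently. Then wash into latrunculin-free medium containing 1 µM rapamycin and image actin regrowth immediately.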